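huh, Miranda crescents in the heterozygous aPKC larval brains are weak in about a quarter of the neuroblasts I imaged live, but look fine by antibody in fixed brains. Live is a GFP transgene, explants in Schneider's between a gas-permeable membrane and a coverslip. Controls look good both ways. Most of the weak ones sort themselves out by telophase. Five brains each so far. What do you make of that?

My best bet is a mild, real effect of halving aPKC that shows up under the live conditions. Extra Miranda from the transgene could stretch the remaining kinase, and explant stress could add to that. Recovery by telophase fits the telophase rescue seen in polarity mutants, though it doesn't identify the cause.

I'd consider these, in order:

- The transgene may sensitize the heterozygotes, assuming your fixed brains didn't carry it. Use one copy or weaker expression, or switch to endogenously tagged Miranda.
- The heterozygotes may tolerate culture or imaging less well. Weak crescents would then become commoner later in the session. Use fresh medium, support the coverslip with spacers, reduce the light and keep to the first hour.
- Fixed scoring may miss a modest or brief defect. A crescent that forms late can look normal by metaphase, and bright staining can hide a difference. Measure basal cortex relative to cytoplasm in both datasets, timing the movies from nuclear envelope breakdown.

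Start with the movies you have. Check whether the weak cells come from just one or two brains, appear late, or have the most total GFP. Clustering would make me suspect those preps, while high expression points to the transgene.

Then fix heterozygous and control brains carrying the transgene, some straight after dissection and some after your usual imaging session, and stain for Miranda, GFP and phospho-histone H3. Weak crescents in freshly fixed heterozygotes implicate the transgene, whereas weakness only after imaging implicates the conditions. If GFP looks weak where total Miranda looks normal, the fusion probably localizes less well than the native protein.

Aim for about ten brains per genotype, scored blind, with each brain as one replicate. If the effect survives gentler imaging and an endogenous tag, confirm it with a second aPKC allele before attributing it to dosage.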